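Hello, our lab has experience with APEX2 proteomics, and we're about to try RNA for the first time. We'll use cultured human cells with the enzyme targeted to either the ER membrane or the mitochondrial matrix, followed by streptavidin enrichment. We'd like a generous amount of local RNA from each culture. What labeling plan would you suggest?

Change the probe and its concentration first. The 0.5 mM biotin-phenol you use for proteins limits RNA yield at both locations. A tenfold increase brings more RNA but considerably more off-target transcripts, whereas 5 mM biotin-aniline boosts yield with no substantial off-target increase. You can drop the minute-long reaction too, as ten seconds delivers nearly the same amount. Give both lines 5 mM biotin-aniline for half an hour at 37°C, then 1 mM hydrogen peroxide for 10 seconds, and quench and extract right away.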